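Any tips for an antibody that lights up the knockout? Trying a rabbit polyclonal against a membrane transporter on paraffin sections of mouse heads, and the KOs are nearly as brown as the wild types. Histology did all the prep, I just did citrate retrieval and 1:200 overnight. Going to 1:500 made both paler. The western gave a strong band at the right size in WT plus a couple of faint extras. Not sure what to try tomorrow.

My best bet is that the polyclonal is binding something besides your transporter. Both genotypes fading together suggests there is little specific signal to rescue by dilution, and a good western doesn't guarantee specificity in paraffin. Tomorrow, run WT and KO with and without primary, plus a DAB-only slide and, if available, concentration-matched rabbit IgG.

1. If the brown needs the primary, it is cross-reactivity or general stickiness, with staining by control IgG pointing to the latter. Block for an hour in 5 to 10% serum from the secondary's host, wash thoroughly with 0.05% Tween, and try 1:500 and 1:1000. For cross-reactivity, preabsorb the diluted antibody overnight with KO tissue powder, spin it down and use the supernatant.
2. The real epitope may also have been damaged or masked, leaving only background. Heads are normally decalcified, so ask histology what they used and how long they fixed and decalcified them. A day or more in strong acid may also give negative cells false membrane staining, though whether your antibody is affected is uncertain. Compare citrate with Tris-EDTA pH 9 for 20 minutes at about 95°C, including undecalcified WT and KO tissue that normally expresses the transporter. If only that tissue shows a difference, restaining the old blocks won't undo acid damage, so fix new WT and KO heads for about 24 hours and decalcify in 10 to 14% EDTA at pH 7.4, allowing two to three weeks for adults.
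3. If the no-primary slides are brown, detection is contributing. Colour with DAB alone suggests endogenous peroxidase, common in marrow and blood, so quench with fresh 3% hydrogen peroxide for 10 to 15 minutes. Otherwise, use a rabbit-only polymer, since mouse/rabbit kits bind the tissue's own IgG and ABC kits pick up biotin.
4. If the KO shows the correct cell types and membrane pattern, especially in undecalcified tissue, confirm the genotype and check whether the allele leaves a truncated protein containing your epitope. Run KO lysate beside WT if you haven't already.

Develop all slides for the same DAB time, and judge them where the transporter should be most abundant. If two rounds don't separate the genotypes, move to lightly fixed frozen sections, a knockout-validated antibody, or RNA in situ hybridisation on tissue that hasn't been in acid.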